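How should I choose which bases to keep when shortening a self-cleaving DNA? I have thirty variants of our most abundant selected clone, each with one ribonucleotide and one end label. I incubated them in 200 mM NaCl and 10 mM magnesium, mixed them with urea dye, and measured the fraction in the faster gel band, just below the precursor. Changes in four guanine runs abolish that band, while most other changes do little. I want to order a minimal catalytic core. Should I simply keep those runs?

Hold the order until you know that the parent clone breaks. Your map shows which bases are needed for fast migration. With reaction salt in the dye, guanine-rich DNA can form compact structures, probably quadruplexes, that persist in 7 M urea and run like a shorter strand. Mutating the runs would abolish that band too, so you could be minimizing a fold with no activity.

Repeat the parent assay with this workup.

1. Stop the reaction with EDTA in twofold excess over magnesium, which also limits RNA hydrolysis during heating.
2. Precipitate with ethanol and wash the pellet with 70% ethanol. This matters because EDTA leaves sodium free to support folding.
3. Take up the pellet in loading buffer with 7 M urea and EDTA. Add no salt, including potassium, ammonium or lithium salts.
4. Have the gel ready, heat at 90 °C for five minutes, and load without delay. Salty samples can refold substantially within minutes, and a warm gel may not melt them.

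Then check for scission in three ways.

1. Put different labels on opposite sides of the cleavage site. Cutting separates them into two fragments, whereas folding keeps both in the fast band and releases nothing small.
2. Recover the fast band produced by your old procedure, heat it without salt, and immediately run it beside size markers. Intact DNA returns to the precursor position.
3. Run an all-DNA version through your old procedure. Any fast band it gives cannot come from RNA cleavage.

Magnesium dependence would not settle this, since both explanations allow it. Real catalysts can also contain guanine runs, and the frequency of this artifact is unknown, so let the controls decide.

If the parent cleaves, remeasure all thirty variants with the new workup and design your core from those values. If it only folds, and similar strands dominate the pool, reselect from an early round using the steps above.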